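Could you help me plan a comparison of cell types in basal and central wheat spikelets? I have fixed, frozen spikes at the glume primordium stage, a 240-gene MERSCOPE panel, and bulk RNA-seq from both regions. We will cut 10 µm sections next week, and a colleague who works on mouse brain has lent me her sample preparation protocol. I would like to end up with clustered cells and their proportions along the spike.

Your clusters depend on getting good slides imaged, so change one rule in that protocol: do not wait for transparency. Wheat can stay visible through days of clearing and still decode well, probably because protease and detergent leave cell walls intact. Waiting could cost you every usable slide. Judge fluorescence instead, since background competes with transcript spots.

1. Mount spare sections, as adhesion, RNA integrity and capture vary between replicates.
2. Before hybridization, photograph autofluorescence at 10× in the DAPI channel and record the illumination settings.
3. Photobleach in 70% ethanol for 3–8 hours. Photograph again at those settings, going toward the longer time if background stays bright.
4. Hybridize, embed in gel, and incubate in clearing buffer with proteinase K at 47 °C for one day.
5. Hold in enzyme-free clearing buffer at 37 °C for one to four days, until the instrument is free. Visible tissue is no reason to digest again.
6. Recheck autofluorescence on the run day before staining, and bleach for 3 more hours if it is high.
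7. Stain with DAPI and PolyT and confirm the staining under the microscope. Load once digestion is complete, background has fallen and nuclei stand out.

These timings have not been optimized, and there is no established background cutoff, so save your photographs and calibrate against your first runs.

Before clustering, check each section. Rough guides for a panel of about 200 genes are 80–150 transcripts per filtered cell, blanks near 0.3% of detections, and a Spearman correlation of 0.6–0.7 with matching bulk RNA-seq. Your panel may shift these, so also confirm that known markers fall in the right tissues. Then cluster the passing sections together, assign cells to basal or central spikelets, and compare proportions using individual plants as replicates.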